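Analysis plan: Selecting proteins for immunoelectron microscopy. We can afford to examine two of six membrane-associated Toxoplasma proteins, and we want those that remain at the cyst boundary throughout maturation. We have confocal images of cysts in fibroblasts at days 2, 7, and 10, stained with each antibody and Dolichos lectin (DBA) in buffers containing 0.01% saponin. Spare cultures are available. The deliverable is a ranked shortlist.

We will restain before ranking, using one 10-minute pulse of 0.01% saponin after fixation and detergent-free buffers thereafter. Continuous saponin can strip proteins such as GRA5 from mature cysts while sparing others such as GRA7. Ranking the existing images could therefore select for detergent resistance and discard a true boundary protein.

The pulse leaves walls at days 1 to 3 unstained by DBA, so every age will also have a coverslip kept in 0.01% saponin for wall access and one kept in 0.2% Triton X-100 as an extraction control. We will find cysts by transmitted light and confirm them with a bradyzoite marker.

For each protein, age, and treatment, we will divide cysts with peripheral signal by cysts imaged. Candidates will be ranked by their lowest pulsed fraction across ages. Where a young rim appears only with stronger treatment, we will suspect poor access and use that coverslip's fraction, flagged accordingly. Loss confined to continuous detergent will carry no penalty.

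Evidence for other proteins is thin, so we will first pilot each antibody at days 2 and 10.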